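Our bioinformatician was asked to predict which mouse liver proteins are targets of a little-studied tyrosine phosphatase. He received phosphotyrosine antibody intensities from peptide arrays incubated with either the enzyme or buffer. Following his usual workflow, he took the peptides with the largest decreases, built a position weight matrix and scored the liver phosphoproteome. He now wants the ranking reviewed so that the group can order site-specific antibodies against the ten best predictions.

An antibody-stained spot reports the phosphotyrosine that is accessible, so it fades whether the phosphate is removed or merely covered by protein. Binding can be sequence-selective, as can a contaminant's activity, and either could yield a convincing matrix. Cross-validation would not expose this, because the held-out spots share the same ambiguity. The antibody order should wait until the training peptides have been checked.

First, obtain arrays treated with buffer, active enzyme and a matched concentration of catalytic mutant. Exclude poorly stained peptides and express loss as 1 − (treated intensity / buffer intensity). Do not simply subtract the mutant's list, since trapping by a cysteine mutant can put real substrates on it.

Second, confirm that signal survives when the enzyme is accompanied by 100 µM orthovanadate and, in a separate run, by 600 µM soluble phosphopeptide. This is only partial evidence, because occupying the active site can prevent both binding and catalysis.

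Third, use an antibody to the phosphatase to see whether it remains on the training spots.

Fourth, pass enzyme and buffer arrays through 6 M and then 3 M urea, allowing 20 minutes for each, rinse with water, and stain for phosphotyrosine. Losses that reverse reflect masking and should not train the model. Those that persist are consistent with chemical change.

Fifth, and most important, assay the leading peptides in solution, together with an established substrate and a non-hit drawn at random. Quench successive samples with 1% trifluoroacetic acid and quantify the phosphorylated and dephosphorylated forms by HPLC. The hits should convert while the non-hit stays intact.

Sixth, fit initial rates measured below and above KM to v = kcat[E][S]/(KM + [S]). If the best kcat/KM is far below those of related phosphatases, test metabolites suggested by structural similarity, because the natural target may not be a protein.

No general false-positive rate is established that could correct the present ranking. He should rebuild the matrix from the supported hits and treat it as provisional until then.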